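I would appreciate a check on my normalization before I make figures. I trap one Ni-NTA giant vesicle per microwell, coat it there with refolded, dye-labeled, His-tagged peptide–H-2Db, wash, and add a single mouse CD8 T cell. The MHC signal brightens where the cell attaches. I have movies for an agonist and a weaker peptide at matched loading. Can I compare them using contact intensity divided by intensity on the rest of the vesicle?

Yes, that ratio is appropriate. Class I MHC prepared this way can form receptor-independent patches when two coated vesicles touch and the protein binds itself across the gap. Your vesicles are coated and imaged one per well, so those contacts never form, and there are none to exclude.

Subtract background, then divide the mean at the cell contact by the mean on that vesicle's free membrane. Only one membrane carries labeled MHC, so a ratio of 1 means no enrichment. Compare the peptides at the same time after attachment, across independent preparations.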